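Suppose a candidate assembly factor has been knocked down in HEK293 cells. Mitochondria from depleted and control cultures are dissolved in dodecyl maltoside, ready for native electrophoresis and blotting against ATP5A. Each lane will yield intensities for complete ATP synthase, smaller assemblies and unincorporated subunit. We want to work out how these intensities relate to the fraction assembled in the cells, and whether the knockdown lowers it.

Collect the intensities by high-resolution clear-native PAGE, with no Coomassie in samples or buffers. The reason follows from how the bands form.

Let H be the ATP5A in holoenzyme and S the ATP5A in everything smaller. The true assembled fraction is A = H/(H + S).

In blue-native PAGE, Coomassie G-250 can detach F1 from Fo in some fraction d of the holoenzyme. An amount dH then moves from about 610 kDa to about 390 kDa, joining any genuine F1 intermediate. The total is unchanged, so the observed fraction is (1 − d)H/(H + S) = (1 − d)A.

One lane cannot separate d from A. Dividing knockdown by control cancels the error only if d is equal in both, which is not assured. Changing detergent retains the dye and so cannot establish that d is zero. Nor is there a known value to substitute, since the evidence is qualitative and only some samples are affected.

We therefore remove the dye, supplying charge with 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Holoenzyme signal over total lane signal now estimates A semi-quantitatively. Running one extract both ways indicates whether d mattered.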